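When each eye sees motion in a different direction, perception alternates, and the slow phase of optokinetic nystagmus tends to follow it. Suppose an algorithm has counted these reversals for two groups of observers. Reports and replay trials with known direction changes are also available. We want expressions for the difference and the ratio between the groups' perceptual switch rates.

Let an observer switch T times per minute. Suppose the algorithm registers each switch with probability h, while noise contributes f detections per minute. The expected measurement is

M = hT + f.

Its error is M − T = f − (1 − h)T, which is positive below T = f/(1 − h) and negative above it. Slow observers are thus overcounted and fast observers undercounted. Nothing here required brief percepts to be missed preferentially. Correlation ignores offset and scale, so even 0.9 offers no protection.

For groups sharing h and f, subtraction gives M2 − M1 = h(T2 − T1). Since h is below one, the raw difference is too small. Rearranging yields

T2 − T1 = (M2 − M1)/h and T2/T1 = (M2 − f)/(M1 − f).

Obtain h and f as the slope and intercept of measured against reference rates, checking with replay because report noise lowers the slope. If the groups' coefficients differ, understatement is no longer assured, and each needs its own T = (M − f)/h.

These assumptions are plausible but lightly tested. Check that corrected rates match reference rates in observers excluded from the fit.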